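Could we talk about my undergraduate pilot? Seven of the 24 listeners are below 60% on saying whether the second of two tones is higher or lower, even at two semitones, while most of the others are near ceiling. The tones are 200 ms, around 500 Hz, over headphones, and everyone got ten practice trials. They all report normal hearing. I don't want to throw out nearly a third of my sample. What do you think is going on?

Most likely they hear the change but can't reliably label its direction. That's well recognised in untrained listeners, and ten practice trials often isn't enough. I'd check three things, likeliest first:

1. To test labelling, bring the seven back for 40 trials of your task and 40 of a three-tone odd-one-out task, both at two semitones. If they pass only the odd-one-out, train direction with feedback, starting at an octave and halving the gap after nine out of ten correct. Demonstrating with glides can help.

2. They may have misunderstood or switched off, which you can look for in today's data. Scores well below 50% suggest swapped keys or judging the first tone, while very fast or repetitive responses suggest guessing. Ask "Did it go up or down?", use the up and down keys, and add easy catch trials.

3. One or two may have poor pitch discrimination, and will struggle with the odd-one-out too. Give them an audiogram and the Montreal Battery of Evaluation of Amusia, though amusia is too rare to be likely in all seven.

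Keep all 24 in the pilot and report the split. For the main study, train to a preset criterion, such as 80% at four semitones within 100 trials, and recruit a few extra. If you only need pitch sensitivity, switch to an adaptive odd-one-out task, which also fixes your ceiling.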